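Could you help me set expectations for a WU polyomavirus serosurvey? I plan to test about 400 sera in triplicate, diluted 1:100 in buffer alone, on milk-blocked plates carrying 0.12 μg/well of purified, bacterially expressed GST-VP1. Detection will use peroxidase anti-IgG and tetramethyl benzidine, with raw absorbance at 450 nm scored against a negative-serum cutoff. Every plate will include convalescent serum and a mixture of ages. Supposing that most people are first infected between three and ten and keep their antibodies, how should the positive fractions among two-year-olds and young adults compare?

If your survey gave a wrong answer despite good controls, the likeliest hidden step would be antibody binding to something other than VP1. Your diluent contains nothing to absorb antibodies against GST or residual E. coli protein, and neither control serum reveals that background in another donor.

To erase the age contrast, though, such binding would have to push most uninfected toddlers over the cutoff. The usual GST tag comes from Schistosoma japonicum, and strong reactivity to it is uncommon in unexposed populations. With purified antigen, I would expect a few false positives, which could inflate a low prevalence but would hardly hide a large rise. GST-only wells on a subset would size this if you need accurate absolute percentages.

Maternal IgG could also make uninfected children look positive, but it wanes during the first year and should be negligible by two.

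On your assumptions, young adults should therefore be positive far more often than two-year-olds. Expect a small minority of two-year-olds to score positive, reflecting early infections and a little background, followed by a rise between three and ten to a plateau at which most young adults are positive. Your assay should show that clearly.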